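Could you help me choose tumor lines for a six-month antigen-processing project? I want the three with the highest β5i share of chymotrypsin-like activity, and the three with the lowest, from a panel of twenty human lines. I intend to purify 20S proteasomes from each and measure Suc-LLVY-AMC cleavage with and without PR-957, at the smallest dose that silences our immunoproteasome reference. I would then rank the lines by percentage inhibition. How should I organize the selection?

Settle the dose before you rank anything. Purified human β1–β2–β5i proteasomes, known as single intermediates, require more PR-957 for complete inhibition than immunoproteasomes or β1i–β2–β5i particles. A line rich in them could land in your low group while carrying plenty of β5i. The activity wrongly assigned to standard proteasome would be their share of the total multiplied by the fraction escaping inhibition, so it could differ between lines and reorder your list.

First, get a single intermediate reference. You can purify one from standard-proteasome cells that overexpress β5i, using mass spectrometry to verify that no β5 remains.

Next, run PR-957 dilutions with your peptide on that reference, immunoproteasome, standard proteasome and a known blend of standard and single intermediate. Duplicate the single intermediate series with a β1 inhibitor added. Also measure the blend's two components separately, and calculate the expected share as intermediate rate divided by the sum of both rates.

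Then let the curves direct you.

- If your planned dose already silences the single intermediate, use it unchanged.
- If activity survives and the β1 inhibitor removes it, that activity depends on β1, and extra PR-957 would not be uncovering missed β5i. Rank the lines with an activity probe that measures β5i directly.
- If activity survives and is indifferent to the β1 inhibitor, try more PR-957, starting at 1 µM for 30 minutes at 37°C. Adopt a dose only when it blocks the intermediate, spares standard proteasome and removes the expected share from the blend.
- If every dose that blocks the intermediate also cuts into standard β5, as high doses do, use the probe.

Where a dose passes, score each line as 1 − (treated rate / vehicle rate). Recheck that dose if you later move to protein substrates or lysates. Choose your six lines only from the ranking produced by the assay that passes these checks.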